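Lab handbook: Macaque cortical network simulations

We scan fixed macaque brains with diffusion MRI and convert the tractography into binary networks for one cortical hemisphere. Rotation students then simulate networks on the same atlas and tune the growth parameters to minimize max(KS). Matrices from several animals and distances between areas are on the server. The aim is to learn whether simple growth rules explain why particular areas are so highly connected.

In human cortex, max(KS) penalizes displaced short edges more than displaced long ones, although the latter shift hubs more. This is unconfirmed for our macaques, so test it before trusting a fit.

1. Replace real edges, once each, with absent edges of similar length. Work shortest-first, longest-first and randomly, averaging about 30 runs. Plot the four KS components and degree correlation to see whether hubs move while the score stays low.
2. Set length bands from the macaque distances, because the human boundaries of 30 and 90 mm suit a larger brain.
3. Above all, report each band's share of real edges recovered and share of simulated edges that are false, alongside degree rank correlation. These test location, which distributions ignore.
4. Fit distance-only and smoothed random-map controls, since arbitrary spatial patterns can score well.
5. Compare animals with each other at equal density to set realistic targets for score and degree agreement.
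6. Check within narrow distance windows that the rule's favored long edges exist more often than chance. Otherwise, revise the rule.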